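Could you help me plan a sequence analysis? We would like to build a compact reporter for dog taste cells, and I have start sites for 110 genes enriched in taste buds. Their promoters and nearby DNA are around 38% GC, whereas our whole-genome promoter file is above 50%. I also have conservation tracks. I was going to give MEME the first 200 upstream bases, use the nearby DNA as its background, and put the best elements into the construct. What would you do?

Do that run, then repeat it with your whole-genome promoter file as the background. Your nearby DNA is so AT-rich that it could conceal functional AT-rich elements, leaving them out of your reporter. Take the union of the two outputs. Before ordering constructs, screen out composition artifacts by asking whether each motif outnumbers its matches in dinucleotide-preserving shuffles, concentrates near the start site, and is better conserved than the remaining promoter sequence. Allow for multiple testing, and build first with those meeting all three criteria. Keep sharply positioned runners-up in reserve.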